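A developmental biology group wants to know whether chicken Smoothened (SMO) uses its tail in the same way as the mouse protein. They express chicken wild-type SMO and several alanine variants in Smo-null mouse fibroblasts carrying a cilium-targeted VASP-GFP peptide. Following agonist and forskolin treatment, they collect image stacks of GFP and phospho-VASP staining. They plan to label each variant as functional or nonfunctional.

Begin with what produces the light. GFP intensity reflects reporter abundance plus background, while antibody intensity reflects abundance times the phosphorylated fraction, plus its own background. Outline cilia on summed GFP images, expand each outline by about ten pixels to obtain a surrounding ring, and calculate from mean intensities:

R = (ciliary phospho-VASP − ring phospho-VASP) / (ciliary GFP − ring GFP).

Abundance cancels, so R tracks phosphorylation of one PKA substrate, in cilia, at fixation. Gli1 mRNA, however, accumulates over hours and depends on further steps. None of those steps appears in R, so neither quantity fixes the other. Mouse W622A/R632A/R633A illustrates this, since it lowers R yet leaves Gli1 uninduced, for reasons still unknown.

R should rise if the inhibitory pseudosubstrate becomes a substrate that PKA phosphorylates and releases. That is the idea behind mouse A635S, which does suppress less well.

It follows that each chicken variant needs two labels, one from R and one from Gli1 qPCR, at matched ciliary SMO levels. Evidence across laboratories is inconsistent and may not transfer between species, so test both mouse mutants alongside null and wild-type cells.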